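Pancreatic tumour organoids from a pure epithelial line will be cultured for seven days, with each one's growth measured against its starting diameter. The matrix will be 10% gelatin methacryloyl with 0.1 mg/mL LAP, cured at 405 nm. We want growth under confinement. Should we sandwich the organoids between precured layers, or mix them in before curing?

Comments: Uneven starting size is the familiar objection, but each organoid has its own baseline. Mixing does expose living cells to the setting reaction, and preparation injuries can masquerade as naturally poor growth. Pancreatic stellate cells can die from LAP plus light, probably through radicals, and benefit from N-acetylcysteine beforehand.

That problem requires a susceptible cell type, however. This line contains no stromal cells, and tumour organoids grow in this formulation unprotected. Mixing also encloses them more evenly than a sandwich would, so take the usual route.

1. Harvest the organoids normally and suspend them in the gel mixture.
2. Cure promptly at 5.5 mW/cm² for 120 seconds.
3. Add their ordinary medium and record starting diameters.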